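A trace of the wetting agent Silwet boosts the signal when bacteria carry a reporter gene into cotton seedlings. It also boosts the plant's wound genes, so the extra activity may partly reflect injury. An aid to measurement can thus provoke the living thing being measured.

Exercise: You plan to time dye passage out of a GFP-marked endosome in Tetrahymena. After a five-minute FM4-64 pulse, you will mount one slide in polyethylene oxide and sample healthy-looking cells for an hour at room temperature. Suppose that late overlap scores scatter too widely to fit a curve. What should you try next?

Solution: Time in the experiment is also time under restraint, so any reaction to restraint will masquerade as kinetics. Like Silwet, the mount helps you see while disturbing the subject. Immobilized Tetrahymena can develop apparent multivesicular phagosomes, possibly from stress, increasingly with time and especially in this polymer. They accumulate FM4-64 and, if they lack GFP, would make dye seem to leave the endosome too quickly in some cells.

Keep the labeled culture swimming and mount afresh for each time point. Hide GFP, search each cell's depth for large dye-positive bodies enclosing vesicles, and capture only cells with few or none. Reject affected cells whole, since their other trafficking may be disturbed too.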